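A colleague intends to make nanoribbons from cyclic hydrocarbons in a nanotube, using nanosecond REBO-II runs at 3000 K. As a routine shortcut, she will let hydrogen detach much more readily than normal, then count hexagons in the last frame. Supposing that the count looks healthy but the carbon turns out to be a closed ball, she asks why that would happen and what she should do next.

That outcome is a known risk of her shortcut. Some C–H weakening is needed, since bound hydrogen otherwise prevents complete fusion, but even a small excess can produce clumps or cages. The reason remains open. The edges may lose too much of their hydrogen capping, or released hydrogen may crowd the carbon against the wall. Recovering a ribbon with stronger bonds would reveal an overshoot without deciding between those ideas.

Her analysis also needs a second measure, because a closed ball contains hexagons. She should calculate the guest atoms' average distance from their best-fit plane.

The most important revision is to restore the standard parameters and move only the attractive C–H exponent, from 1.4344 to 1.54 Å⁻¹. She should retain all hydrogen and use the established setup of a periodic, 3 nm (18,0) tube, about 33 guest carbons per nanometer and a Lennard-Jones wall term. From there, she should reduce the exponent by 0.01 whenever carbon clumps or curls, and increase it by 0.01 if hydrogen-rich fragments persist.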